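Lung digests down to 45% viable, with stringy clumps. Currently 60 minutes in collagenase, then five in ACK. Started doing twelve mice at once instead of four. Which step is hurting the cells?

My best bet is the collagenase step running over, along with the extra waiting that twelve mice create. Lungs sit longer after harvest and keep digesting while you strain the others. The strings are DNA from dead cells, and they trap live ones too.

Go back to staggered batches of four, holding lungs in cold medium with serum. Digest for 30 to 45 minutes at 37°C with about 1 mg/mL collagenase D or IV and 50 to 100 µg/mL DNase I. Stop each batch together with cold buffer containing 2% serum and 2 mM EDTA, then strain at 70 µm. Keep EDTA out of the digest, since both enzymes need divalent cations.

ACK is the next suspect, because five minutes easily becomes ten across twelve tubes. Cut it to one or two minutes and quench with ten volumes of buffer. Well perfused lungs may not need it.

To find the culprit, check viability after digestion and again after ACK in your first and last samples. A fall across ACK implicates lysis. Poor viability beforehand that tracks processing order means waiting, while uniformly poor viability points to the digest itself, so check whether scaling up meant a new enzyme lot.

If you still can't reach about 80%, recruit a second person or split the harvest, balancing experimental groups across sessions.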